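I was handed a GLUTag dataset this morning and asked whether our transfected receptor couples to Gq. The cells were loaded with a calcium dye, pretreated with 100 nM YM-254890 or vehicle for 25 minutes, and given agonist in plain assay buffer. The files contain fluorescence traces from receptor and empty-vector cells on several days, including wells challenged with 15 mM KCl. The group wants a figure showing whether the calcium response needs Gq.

These traces arise when calcium enters the cytosol and binds the dye. A Gq-coupled receptor produces that rise by activating phospholipase C and releasing stored calcium, so blocking Gq should flatten it.

Is there any reason to distrust that reading? I know YM-254890 depresses forskolin/IBMX-stimulated GLP-1 secretion in this line regardless of the transfected receptor, which is why secretion tests are better started with 300 nM PMA. Here, though, the agonist went into plain buffer and the readout is calcium. There is no forskolin-driven secretion to depress, so I can make the standard comparison.

I will calculate (peak − baseline) / baseline for each well, average replicates within each day, and compare inhibitor with vehicle across days. Empty-vector wells will show whether the signal needs our receptor. The KCl wells will show whether treated cells can still produce a calcium response.

If the agonist peak falls while the KCl peak holds, I will report Gq-dependent calcium mobilization and plot the paired daily values beside representative traces.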